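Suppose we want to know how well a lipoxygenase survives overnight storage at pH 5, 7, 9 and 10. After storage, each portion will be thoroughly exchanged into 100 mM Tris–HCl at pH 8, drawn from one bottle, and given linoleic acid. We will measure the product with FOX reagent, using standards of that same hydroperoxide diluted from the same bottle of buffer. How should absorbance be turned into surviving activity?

In the linear range, absorbance is A = b + kc, where b is the blank and c is the hydroperoxide concentration. The slope k depends on the sample's buffer and pH, even with excess reagent acid. A shared curve therefore reports c multiplied by k(sample)/k(standard), which distorts comparisons across buffers.

Here, buffer exchange puts every sample in the standards' buffer, with the same hydroperoxide. The slope ratio is one, whatever the storage pH. Use a single curve, calculate c = (A − b)/k, and compare product formed per minute per milligram of enzyme.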